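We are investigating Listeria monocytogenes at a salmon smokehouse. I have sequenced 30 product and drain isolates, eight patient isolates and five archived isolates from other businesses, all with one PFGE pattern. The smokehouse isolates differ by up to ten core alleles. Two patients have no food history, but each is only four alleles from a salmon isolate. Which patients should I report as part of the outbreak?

Decide by clade, because four alleles cannot settle this. One lineage can occupy several businesses, so an outsider may be closer to your salmon isolates than some drain isolates are. A cutoff would admit it, and UPGMA, which assumes equal evolutionary rates, may join it ahead of a divergent true member.

1. Add an outgroup of the same sequence type with a different PFGE pattern.
2. Combine assembly-based and assembly-free core calls (summary calls in BioNumerics), ignoring missing loci pairwise. Assembly-free calls alone may miss the few decisive loci.
3. Build a neighbor-joining tree, which allows unequal rates, and root it on the outgroup.
4. Provisionally include patients within the clade containing the smokehouse isolates and linked cases. Check that known unrelated isolates fall outside.
5. Confirm with whole-genome MLST or SNPs, inspecting reads wherever results disagree.

Support for neighbor joining here is limited, so confirm even if the tree looks clean. Report distances beside the tree, and pursue exposure and traceback evidence for those two patients.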